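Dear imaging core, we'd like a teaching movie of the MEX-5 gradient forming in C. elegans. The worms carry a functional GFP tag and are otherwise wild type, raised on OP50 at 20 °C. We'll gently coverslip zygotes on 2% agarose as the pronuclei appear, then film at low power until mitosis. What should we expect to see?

Your cells will be under slight pressure while they set up their axis, and such handling can matter when the underlying machinery is already impaired, possibly because no reserve remains. Weakly polarizing par-1 zygotes, for instance, can behave inconsistently if compressed this young, so they are best mounted at pronuclear migration or later.

Your strain has normal polarity machinery, however, and wild type generally tolerates a gentle agarose mount. Expect MEX-5 to start out nearly uniform, become enriched in the anterior as the pronuclei migrate, and show a clear gradient by mitosis. Use the ordinary pad and mount early as planned, so that the movie catches the gradient forming.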